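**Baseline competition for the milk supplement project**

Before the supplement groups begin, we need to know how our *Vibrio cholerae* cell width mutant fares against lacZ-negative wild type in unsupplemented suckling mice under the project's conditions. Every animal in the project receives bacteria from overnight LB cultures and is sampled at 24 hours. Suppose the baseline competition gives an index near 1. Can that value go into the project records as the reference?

The deciding detail is that the whole project doses stationary-phase cells. A *V. cholerae* shape mutant can look almost normal in suckling mice from an overnight culture and lose heavily from a growing one, which matters when an overnight result is used to judge the gene's overall importance. This baseline only has to describe overnight dosing. It does so whether the loss of growing cells reflects a fragile envelope or a lack of general stress resistance.

1. Grow both strains separately overnight in LB at 37°C, so that they match the project's later doses.
2. Dilute 1:1,000, mix 1:1 and plate a sample, because the actual starting ratio is the denominator.
3. Gavage 50 μl per pup and plate small intestine homogenates at 24 hours, the time used for the supplement groups.
4. Score colonies by lacZ and divide each mutant-to-wild-type ratio by the starting ratio, which corrects for uneven mixing.
5. Take the geometric mean, since the indices are ratios. Enter the value near 1 as the reference and start the supplement groups.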